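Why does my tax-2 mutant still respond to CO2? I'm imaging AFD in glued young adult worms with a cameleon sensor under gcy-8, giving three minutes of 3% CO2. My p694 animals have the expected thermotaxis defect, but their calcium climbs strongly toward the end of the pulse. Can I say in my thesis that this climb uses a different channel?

The usual move is to treat a behaviorally defective strain as a knockout, but p694 is a promoter deletion and may not act as a null in AFD. Your late climb is exactly where that matters: it grows in p694 and disappears in the null tax-2(ot25). The reason for the difference is still unsettled.

Cross your cameleon into ot25, sequence to confirm, and image it beside p694. Don't pick only bright worms! The gcy-8 promoter needs tax-2, so the homozygotes you want will be dim. Use longer exposures for them and for a matching wild-type group, and run mock switches to see whether a normal climb would stand above the noise.

Score the climb as (Rf − R0)/R0, using mean YFP/CFP over the final 30 s of CO2 for Rf and the 30 s before onset for R0. Measure the early dip and removal spike separately, since neither allele wipes out the entire response. Save the suggestion of another pathway for whatever remains in ot25.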